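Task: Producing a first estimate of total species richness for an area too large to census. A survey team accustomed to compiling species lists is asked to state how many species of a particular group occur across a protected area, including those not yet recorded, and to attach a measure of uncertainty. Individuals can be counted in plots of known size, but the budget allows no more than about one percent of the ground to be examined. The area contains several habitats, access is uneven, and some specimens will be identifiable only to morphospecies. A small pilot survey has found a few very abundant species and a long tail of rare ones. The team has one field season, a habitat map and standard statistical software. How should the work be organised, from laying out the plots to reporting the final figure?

Use a stratified random plot survey, and report an estimated minimum alongside a model-based total. With one percent coverage and many rare species, the choice of method will usually matter more than sampling error.

1. Define the group, size limits, boundary and season, since the estimate applies only to these.

2. Divide the area by habitat and ease of access. Aim for 100 or so equal plots, sized from the pilot timings, with at least ten per habitat and the rest allocated by area. Randomise locations, and sample remote ground in clusters if necessary. Declare any unreachable ground as excluded.

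3. Count individuals by species in every plot with equal effort, rotating among habitats through the season. Keep casual finds on a separate list, which serves as a check later.

4. Maintain one shared voucher collection for morphospecies. Reserve about a third of the budget for identification, and recheck species found only once or twice, because they drive the extrapolation.

5. Calculate Chao2 and its 95% interval from plot presences, for example with iNEXT in R. This is the estimated minimum. Analyse habitats together, since adding their totals counts shared species repeatedly.

6. Estimate total individuals, N, from habitat areas and densities. Fit a logseries to the pooled counts, reduced to area-proportional effort, and calculate S = alpha × ln(1 + N/alpha). Fit a Poisson lognormal as an alternative, preferring it if abundances on a log scale show a clear interior peak. Bootstrap whole plots or clusters within strata to allow for clumping, centring the spread on the original estimate.

7. For the logseries, also calculate S ± 1.96√Var(S) and keep the wider interval. With s species in the fitted sample, U = S − s and far more individuals than alpha, Var(S) ≈ U + U²/(s − alpha). Avoid Fisher's variance for a species count, about alpha × ln 2, which ignores how little was sampled and gives limits several times too narrow.

8. Test each method by predicting the full sample's richness from a quarter of the plots. Failure counts against a method, although success cannot prove the much longer extrapolation. Repeat the analysis with doubtful morphospecies lumped and split.

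9. Report the observed count, the minimum, the preferred total with its interval, and the range across models. State that the interval assumes the model holds across the whole area. If the models disagree badly, lead with the minimum and say the upper limit is poorly known.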